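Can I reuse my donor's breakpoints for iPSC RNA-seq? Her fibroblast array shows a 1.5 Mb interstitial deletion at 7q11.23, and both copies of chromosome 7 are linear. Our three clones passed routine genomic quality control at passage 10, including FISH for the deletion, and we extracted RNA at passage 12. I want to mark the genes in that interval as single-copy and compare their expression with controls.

Yes, you can. Donor breakpoints become unreliable when the deletion is carried on a ring chromosome, because exchanges between sister chromatids can leave rings interlocked or dicentric and liable to break. Those lines need copy number measured from the harvest being studied. Your deletion lies within a linear chromosome, so that mechanism doesn't apply, and you have already confirmed it in the clones. Mark genes inside the donor's interval as one-copy, keep up your normal quality control, and run the comparison as planned.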